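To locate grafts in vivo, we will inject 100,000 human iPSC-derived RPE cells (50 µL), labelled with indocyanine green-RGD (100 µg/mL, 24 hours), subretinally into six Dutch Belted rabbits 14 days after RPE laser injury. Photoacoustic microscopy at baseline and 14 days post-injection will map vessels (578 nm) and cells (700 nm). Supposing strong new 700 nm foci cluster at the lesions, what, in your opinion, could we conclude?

I first wonder what else could light up at 700 nm. Haemoglobin absorbs tens to hundreds of times less there than at 578 nm, so ordinary vessels should be faint. A bleed thick enough to give a strong focus should also be obvious in the 578 nm map.

Melanin deserves more thought, because Dutch Belted rabbits are pigmented and laser scars collect pigment. However, a baseline taken just before injection already includes the normal melanin and two weeks of scarring. Further remodelling could shift the signal, but it would have to produce strong new foci after the most active repair has passed. I find that less likely than signal from 100,000 dye-loaded cells, provided the scans are registered and pulse energy is matched. Lesions outside the injection bleb, if there are any, would offer a convenient check.

Then I ask what is holding the dye. Free indocyanine green should largely clear over two weeks, but macrophages can retain label from dead graft cells, along with any melanin those cells made. That could account for a meaningful share of the signal in a xenograft, so I wouldn't convert brightness into a live cell count.

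I would conclude that the foci most likely mark the labelled graft, concentrated at the lesions at day 14, which meets the aim of locating it. The images alone wouldn't establish survival, integration or active migration. To claim that the foci are intact donor RPE, I would stain matching sections for human-specific, RPE and macrophage markers.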